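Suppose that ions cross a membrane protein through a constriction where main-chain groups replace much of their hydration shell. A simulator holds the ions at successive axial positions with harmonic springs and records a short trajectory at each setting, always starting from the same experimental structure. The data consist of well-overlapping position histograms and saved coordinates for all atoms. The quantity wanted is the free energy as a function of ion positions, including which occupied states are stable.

The significant detail is that the ligands are main-chain groups. A residue's backbone can couple to its side-chain rotamer, so a side chain that never contacts an ion can still alter binding.

Let z denote the ion positions and s the rotamer. At equilibrium, P(z) = Σₛ P(z,s). WHAM recovers this sum only if the windows sample the rotamers in their proper proportions. With rare flips, those proportions instead reflect starting conditions and chance, and a stable state may vanish. Positional overlap cannot detect this, and an experimental starting structure cannot prevent it, because the proper proportions vary with occupancy. The terms must therefore be obtained separately.

1. Identify s by plotting every lining residue's torsions in each window, looking for rare jumps or dependence on occupancy. If all flip frequently, the ordinary analysis suffices.

2. Obtain one map per rotamer, which is the essential step. Apply an identical dihedral restraint throughout, only strong enough to block flips. Bias each ion at 0.5 Å intervals with 20 kcal/mol/Å². Run WHAM on each set and reweight away the restraint's within-basin bias to obtain Wₛ(z).

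3. Obtain torsional profiles at fixed zero, single and double occupancy, using 10° intervals and 20 kcal/mol/rad², stiffened wherever barriers go unsampled. Start from every rotamer and extend runs that disagree. With the ions at reference positions z₀, integrate the Boltzmann weight over each basin and normalize to obtain populations pₛ.

4. Eliminate each map's arbitrary zero through the ratio P(z,s)/P(z₀,s) = exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Since P(z₀,s) = pₛP(z₀), summing gives, up to a constant,

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

5. Check reciprocity. Both calculations describe one joint distribution, so a rotamer that stabilizes an occupancy must become more probable at that occupancy.

The combination is standard statistical mechanics, but its practical performance here is unestablished. You can test it by biasing the torsion as an additional coordinate.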